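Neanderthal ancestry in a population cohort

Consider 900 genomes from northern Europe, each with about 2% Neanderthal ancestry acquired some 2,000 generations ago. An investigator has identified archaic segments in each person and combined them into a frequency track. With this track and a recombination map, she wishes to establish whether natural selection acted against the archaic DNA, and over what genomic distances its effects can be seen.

Although tracts average roughly 50 kb, the track should not be trusted at that resolution. Different callers yield weakly correlated patterns at tens to hundreds of kilobases, converging only above several megabases. Larger cohorts cannot supply tracts that are always overlooked.

The investigator should therefore proceed as follows.

1. Generate tracks from several callers, using both average posteriors and thresholded calls.
2. Place these and log recombination rate on a regular grid.
3. Separate the scales on each chromosome with a maximal overlap Haar wavelet transform.
4. Correlate coefficients between tracks at every scale, weighting chromosomes by length and jackknifing over them.
5. Repeat against recombination, interpreting only scales where the tracks concur.

A positive correlation that persists across callers and thresholds, and after gene density is considered, supports selection against archaic DNA, though shared biases remain possible. A negative one at fine scales deserves suspicion, because low recombination leaves longer, more detectable tracts and can thus imitate favorable selection. This explanation is likely but unproven, so she should report how the sign responds to each analytical choice.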